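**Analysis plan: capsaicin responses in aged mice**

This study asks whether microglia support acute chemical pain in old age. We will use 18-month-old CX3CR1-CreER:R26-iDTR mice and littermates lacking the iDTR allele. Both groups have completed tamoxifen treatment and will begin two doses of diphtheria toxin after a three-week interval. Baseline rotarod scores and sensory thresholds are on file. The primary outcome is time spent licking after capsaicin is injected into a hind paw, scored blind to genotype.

**Timing.** Capsaicin injection and observation are provisionally fixed for day 3 after the final toxin dose. Dorsal root ganglion macrophages remain toxin-sensitive despite the interval, so a day-1 deficit could arise from their loss as well as from microglial loss. Day 3 should fall after their numerical recovery and before substantial spinal repopulation.

**Pilot.** Support for this schedule is slim, and its use with old mice and capsaicin is an extrapolation. We will therefore sample about six mice per point before toxin and on days 2, 3 and 4. Iba1-positive densities in dorsal horn and lumbar ganglia, and F4/80-positive density in paw skin, will be divided by control values. We will adopt the earliest day with ganglion and skin ratios near one and a low spinal ratio.

**Inference.** We will report the group difference in licking with its 95% confidence interval. Attribution to microglia requires the same staining profile in the behavioural animals. No response pattern will substitute, including a selective second-phase reduction in any formalin follow-up. Conclusions will acknowledge that brain microglia are also removed and that replacement macrophages may function abnormally.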